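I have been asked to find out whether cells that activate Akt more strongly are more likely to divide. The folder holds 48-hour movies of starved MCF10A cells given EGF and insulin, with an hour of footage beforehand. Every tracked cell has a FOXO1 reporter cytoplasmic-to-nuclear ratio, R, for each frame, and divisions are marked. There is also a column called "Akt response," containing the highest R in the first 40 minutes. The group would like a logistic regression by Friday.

What catches my eye is the 40 minutes. With these cells and this stimulus, the reporter takes about an hour to become specific for Akt. Earlier export probably involves other kinases too, so a regression on that column could credit Akt with their effects. Baseline subtraction will not help, because the unwanted signal arrives with the growth factors. I need to rebuild the predictor.

First, I will request a matching run with unstimulated wells and stimulated wells pretreated with vehicle, MK2206 or ipatasertib, each drug titrated to its lowest fully effective dose. I expect the inhibited cells to rise briefly and then stay low while vehicle cells remain high. That bump is no reason to reject the drugs.

From the population median changes from baseline, I will calculate f(t) = ΔR_inhibitor(t) / ΔR_vehicle(t), the share of the response that survives inhibition. My window can open once f stays near zero for both drugs. Until then, I will provisionally discard the first 90 minutes.

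Each cell's score will be its median R over a shared window, minus its median in the hour before stimulation. I will end dividing cells' traces about 75 minutes before the sharp mitotic fall in R. That fall reflects cell shape, and keeping it would leak the outcome into my predictor.

Which later window should I use? Strong stimulation can hold the reporter near its ceiling for 4-8 hours, hiding differences between cells, so I will look for bunched traces. These movies are long enough to use 8.5-40 hours, which suits a question about division.

Before fitting, I want inhibited cells to score near or below unstimulated ones, and I want R to drop when inhibitor is added during the plateau. Then I can run the regression, expecting considerable overlap between dividers and non-dividers. Any claim about first-hour Akt will need a separate measurement, such as PRAS40 phosphorylation.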